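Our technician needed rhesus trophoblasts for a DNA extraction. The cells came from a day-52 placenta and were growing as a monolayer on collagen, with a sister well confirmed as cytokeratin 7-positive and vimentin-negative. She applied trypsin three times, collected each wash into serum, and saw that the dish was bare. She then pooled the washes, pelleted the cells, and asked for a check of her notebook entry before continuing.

The starting material was an already characterized monolayer, and all of it came off. Stopping after three trypsin rounds is a concern when digesting pieces of early rhesus villi, where the best trophoblasts can remain in the tissue until later rounds. Here, there were no fragments holding cells back, and the empty dish shows that further trypsin would recover nothing useful. All three washes came from the same verified culture, so pooling them was correct. She can rinse the pellet and extract the DNA as planned.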